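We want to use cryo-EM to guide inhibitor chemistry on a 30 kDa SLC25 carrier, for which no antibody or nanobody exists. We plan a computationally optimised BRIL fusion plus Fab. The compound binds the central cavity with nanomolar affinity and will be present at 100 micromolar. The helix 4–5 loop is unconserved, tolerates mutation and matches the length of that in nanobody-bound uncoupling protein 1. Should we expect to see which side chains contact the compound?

Best answer: People will ask about occupancy, but at that concentration and affinity the site should be essentially full.

Look instead at how your landmark is connected to your site. Whenever pictures are stacked by matching one part of an object, other parts stay sharp only if they keep a fixed position relative to it. Your software will mostly match the Fab and BRIL, while the cavity lies beyond the fusion junctions. Those can bend even when modelling says they are continuous helices, which is probably why an optimised fusion can remain too coarse to build.

So I wouldn't count on seeing contacts. BRIL works for some proteins, but you may get a handsome Fab beside featureless helices, and end up directing chemistry from a guessed pose.

Your better prospect is to make the carrier bind the uncoupling protein's nanobody. Replace your loop with the donor's whole epitope segment, roughly 20 residues, with no linkers or shift in register. Mutate nearby positions that support it or contact the nanobody. Copy the Fab-contacting framework residues from TC-Nb4 into that nanobody, add NabFab and the elbow-stiffening anti-Fab nanobody, and confirm that all four coelute.

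A complex like this weighs about the same as the BRIL one, yet can show side chains. That rests on one carrier, so verify that your chimera retains transport and inhibitor binding, and inspect the helices lining the cavity in a pilot map. Don't design compounds against the grafted loop, which isn't native.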